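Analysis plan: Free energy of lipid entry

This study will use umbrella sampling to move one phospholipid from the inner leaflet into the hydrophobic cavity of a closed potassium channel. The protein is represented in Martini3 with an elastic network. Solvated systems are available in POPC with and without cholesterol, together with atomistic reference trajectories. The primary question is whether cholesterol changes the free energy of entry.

Hydration will be treated as a second factor unless the cavity is known to remain wet. Biasing a lipid's position does not ensure the right water content, and this model may retain water that an atomistic pore loses. A cholesterol effect could therefore converge well yet be absent from the dry state.

Every window in both membranes will be run wet and dry. Dry windows will start without cavity water. Their water beads alone will experience V = ½k(R − r)² for r < R, where r is distance from the cavity centre. Preliminary runs will fix R and k so that only the cavity empties. All windows will share backbone restraints of about 1 kJ/mol/nm², with alignment monitored.

We will report ΔΔG = ΔG(cholesterol) − ΔG(no cholesterol) separately for each hydration state, with errors from independent builds. Water, headgroup and tail counts, multiplied by about four, will be checked against atomistic water and heavy-atom counts, because this approach rests on limited work with one channel.

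Imposed drying will not be used to infer dewetting frequency or the accompanying protein rearrangements.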